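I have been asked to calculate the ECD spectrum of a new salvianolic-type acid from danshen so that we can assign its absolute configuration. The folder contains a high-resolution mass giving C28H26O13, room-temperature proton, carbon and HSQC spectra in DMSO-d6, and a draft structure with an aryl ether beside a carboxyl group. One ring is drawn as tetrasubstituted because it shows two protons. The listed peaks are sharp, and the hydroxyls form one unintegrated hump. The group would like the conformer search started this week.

A peak list like this records only the signals narrow enough to rise above the baseline. In these acids, an aromatic or oxymethine C–H can broaden out of sight in DMSO-d6 while its neighbours stay sharp. The count I was given is therefore a lower bound, and that ring could have a third proton. Its carbon can vanish too, so the existing HSQC cannot settle the matter. I could spend the week calculating the wrong isomer.

Here is what I need first.

1. I will calculate missing H = formula H − observed C–H − exchangeable H. The hump leaves the last term uncertain, and I must not simply call every leftover hydrogen a hydroxyl.
2. I will reintegrate against a sharp one-proton signal and pair up the couplings. A doublet of doublets near 8 and 2 Hz needs a meta partner, visible or not.
3. I will add a few microlitres of D2O to the same tube, reacquire and recount. This is the essential step. OH and COOH signals will disappear, but I am looking for peaks that appear, and even broad singlets count.
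4. If carbons or correlations are still missing, I will record HSQC and HMBC warm, starting near 328 K, and read carbon shifts from the cross-peaks.
5. If broadening persists, I will try methanol-d4 or acetone-d6 and keep whichever conditions show the most.
6. Only then will I assign ring substitution and join the units by HMBC, using NOESY if nothing correlates across the ether.

The evidence for this remedy comes from very few compounds, so my own spectra before and after the addition must show whether it applies. The conformer search can start once every coupling has a partner and every atom is accounted for.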